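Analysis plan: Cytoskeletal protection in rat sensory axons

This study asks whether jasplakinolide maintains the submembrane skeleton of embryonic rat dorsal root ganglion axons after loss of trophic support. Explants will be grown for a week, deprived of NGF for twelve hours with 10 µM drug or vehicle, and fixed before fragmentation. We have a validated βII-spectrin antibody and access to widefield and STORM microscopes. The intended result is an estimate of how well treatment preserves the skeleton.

Coverage and periodicity will be separate primary outcomes. In mouse axons, early NGF withdrawal disorders spectrin without removing it, whereas this dose maintains order in most regions but depletes some stretches. Scoring only labeled regions would inflate the benefit, and pooling them with empty ones would mistake missing protein for disordered protein.

1. We will add NGF-fed drug and vehicle groups with matched exposure times. Evidence for depletion comes from one culture system at one dose, and the mechanism is unknown, so the fed drug group will establish its extent in rat.

2. Axons will be co-stained for βIII-tubulin and chosen with the spectrin channel hidden. None will be rejected for patchy spectrin.

3. We will sample unbundled distal axons, because limited evidence suggests that proximal ones are weakly periodic even when healthy. Provisional limits are a diameter below 700 nm and a position from about 3 mm beyond the cell bodies to 40 µm before the tip. These are mouse values, which we will verify in fed vehicle cultures.

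4. Both widefield channels will be binarized, the tubulin mask thinned to unbroken centerlines, the channels registered, and spectrin outside axons ignored. Occupancy equals spectrin-positive centerline length divided by total centerline length. We will set one threshold from background staining and vary it to confirm that the group ranking holds.

5. STORM localizations will be binned lengthwise at 10 nm. Autocorrelations of adjacent 1,900 nm segments will be averaged per axon, with amplitude defined as the peak near 190 nm minus the trough near 95 nm. We will report it with and without empty segments.

6. Reduced amplitude with normal occupancy will indicate disassembly in place. Normal amplitude with reduced occupancy will indicate preservation with patchy loss, provided that tubulin is continuous and focused across each gap. We will not extend these readings to later stages, when proteolysis and fragmentation also create gaps.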